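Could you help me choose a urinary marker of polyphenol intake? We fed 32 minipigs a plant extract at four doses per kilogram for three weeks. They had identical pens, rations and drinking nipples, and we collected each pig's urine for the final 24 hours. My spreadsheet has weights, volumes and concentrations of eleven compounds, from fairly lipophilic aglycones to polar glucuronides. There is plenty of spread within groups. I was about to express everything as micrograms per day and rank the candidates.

Rank them on concentration first, and make each conversion earn its place. With matching pens and a whole day's urine, your spread may owe more to absorption, metabolism and extraction recovery than to water. Multiplying by an imperfectly collected volume then adds noise.

In uniformly kept rats, that multiplication can worsen most of a panel, with even polar metabolites improving by only a few points of explained variance, if at all. That evidence is narrow and may not transfer to pigs, so test it as follows.

Plot volume against dose, since a trend means conversion will change the signal. For each compound, take logs of detected concentrations and their volumes, subtract the dose-group means, and regress concentration residuals on volume residuals. A slope of −1 indicates pure dilution, and zero indicates flow independence. You need a slope below −0.5 to reduce log-scale scatter.

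Next, fit concentration, amount and amount per kilogram against dose using the same pigs. Resample pigs within groups to get intervals for the R² differences, and retain concentration unless it is clearly beaten. Finally, check your leading markers for rank correlation and flattening at high doses.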